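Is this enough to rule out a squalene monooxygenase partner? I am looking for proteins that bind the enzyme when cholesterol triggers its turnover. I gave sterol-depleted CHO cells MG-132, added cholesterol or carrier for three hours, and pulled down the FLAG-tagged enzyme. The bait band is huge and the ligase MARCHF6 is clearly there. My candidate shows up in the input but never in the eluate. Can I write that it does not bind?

Every dish received MG-132, and your bait is an enzyme under feedback from its own pathway. Proteasome inhibition can reduce a genuine partner's binding even as the bait and positive control improve. This is only sparsely documented, so test it yourself.

Find an early harvest time by following bait and partners after cholesterol alone. Then compare carrier with cholesterol, drug-free, beside your MG-132 pair. Scale up the cells if bait runs low. Subtract background and divide candidate signal by precipitated enzyme. Meanwhile, write only that you detected no binding in proteasome-inhibited cells.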